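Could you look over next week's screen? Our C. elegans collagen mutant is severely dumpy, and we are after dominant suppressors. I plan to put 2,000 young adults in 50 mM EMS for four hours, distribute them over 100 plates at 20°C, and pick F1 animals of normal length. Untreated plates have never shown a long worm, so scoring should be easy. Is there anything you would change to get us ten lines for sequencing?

Treat L2 larvae instead. EMS damage can take several divisions to become a mutation, so many long F1s from treated adults will fail to breed true, probably because they are mosaic. Earlier exposure lets mutations become fixed in the parent's germline.

Hatch bleached eggs without food, feed for about 16–24 hours at 20°C, and confirm that your strain has passed its first molt before dosing. L1 or L3 is also acceptable. Sibling clusters are usually small, so keep your 100 plates and count one line from each positive plate. Sequence only lines that give long F2s.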